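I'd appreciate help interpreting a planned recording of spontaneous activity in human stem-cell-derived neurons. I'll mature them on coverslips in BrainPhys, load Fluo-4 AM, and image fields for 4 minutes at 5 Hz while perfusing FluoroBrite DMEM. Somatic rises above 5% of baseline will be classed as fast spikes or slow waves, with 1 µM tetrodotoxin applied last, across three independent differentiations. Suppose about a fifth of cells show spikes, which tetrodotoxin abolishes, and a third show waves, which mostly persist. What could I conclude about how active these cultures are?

Your signal starts as firing, and some is likely to be lost before any light is collected. FluoroBrite has low fluorescence but is still DMEM, with roughly 0.4 mM each of glycine and serine and a different salt balance from BrainPhys. Such media can depolarise neurons and suppress spiking and synaptic activity within minutes, which could substantially change your fraction. Its high bicarbonate also makes it turn alkaline unless gassed. Tetrodotoxin cannot reveal cells that were already silenced.

The remaining firing must then become calcium, fluorescence and a counted event. At 5 Hz with a 5% threshold you should catch bursts, but will miss some single action potentials, and four minutes misses rarely active cells. These losses also lower the count, though they are ordinary limits of the assay.

You could conclude that about a fifth of cells show detectable action-potential-dependent events in FluoroBrite, probably underestimating activity in BrainPhys. The waves are largely independent of tetrodotoxin-sensitive firing, but their prevalence may also depend on the medium, so they would not establish immaturity. Record in warmed, gassed BrainPhys Imaging or phenol-red-free BrainPhys, and switch some fields to FluoroBrite and back before tetrodotoxin to measure the difference.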